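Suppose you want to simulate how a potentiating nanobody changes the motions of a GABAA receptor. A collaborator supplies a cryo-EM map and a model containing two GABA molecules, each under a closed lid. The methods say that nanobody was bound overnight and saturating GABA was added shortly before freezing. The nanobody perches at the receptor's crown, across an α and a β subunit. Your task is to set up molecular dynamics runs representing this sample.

Begin by checking the GABA under the contacted β subunit's lid. Because the potentiator came first, it may have closed that pocket remotely before agonist could enter. Accept the model blindly, and every trajectory could carry an extra ligand. Contour the unsymmetrized map so that the other GABA is strong, then look here. If the side chains are equally clear but GABA is missing, simulate this site empty, with a doubly occupied run for comparison. Evidence for such exclusion is sparse, so ask for a GABA-first map to test it.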